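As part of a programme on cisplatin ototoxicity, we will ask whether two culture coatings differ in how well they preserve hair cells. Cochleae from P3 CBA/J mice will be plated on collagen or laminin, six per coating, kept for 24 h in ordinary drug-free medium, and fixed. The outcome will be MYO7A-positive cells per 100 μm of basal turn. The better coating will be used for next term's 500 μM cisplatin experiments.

MYO7A-positive cells will be scored as surviving hair cells. That reading breaks down in neonatal mouse explants after a day of high-dose cisplatin, which fades the stain in cells that are still present. The explants in this comparison never receive cisplatin, so the cause of that fading is absent and the standard count applies. We will take one count per cochlea, estimate the difference between coatings with a 95% confidence interval, and adopt the coating that retains more MYO7A-positive cells, or the cheaper one if they perform alike.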